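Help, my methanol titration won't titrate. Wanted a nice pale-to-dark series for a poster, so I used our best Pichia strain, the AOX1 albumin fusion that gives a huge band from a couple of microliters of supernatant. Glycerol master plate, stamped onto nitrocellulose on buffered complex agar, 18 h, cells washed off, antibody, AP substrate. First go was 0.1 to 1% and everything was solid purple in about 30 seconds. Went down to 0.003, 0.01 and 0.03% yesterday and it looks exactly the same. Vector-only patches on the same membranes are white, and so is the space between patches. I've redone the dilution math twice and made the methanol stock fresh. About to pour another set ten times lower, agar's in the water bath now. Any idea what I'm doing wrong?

Hold off on the lower set. Your dilutions are probably fine, and my best bet is that this strain would stain solid purple with no methanol at all. AOX1 derepresses a little once the carried-over glycerol runs out, and with 18 hours to load the membrane, that may be enough for such a good producer to saturate the blot. Your white controls rule out general background.

The easiest fix is a weaker secretor, if you have one. Try 0, 0.01, 0.025, 0.05, 0.1, 0.2 and 0.3% methanol, keeping vector-only as your negative control.

If it has to be this strain, use the agar for a pilot at 0, 0.01, 0.1 and 0.5% methanol, plus a plate with 2% glucose and no methanol as a repressed control, and pour spares. Stamp lightly, or better, spot 2 µL of washed cells at OD600 1, 0.1 and 0.01. Lift replicate strips at about 2, 4 and 6 hours. Dilute the AP conjugate another five to tenfold so color takes 5 to 10 minutes, then develop the strips together and stop them together in water.

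If a gradient appears with less time or fewer cells, it was saturation. If zero methanol stays dark while glucose is pale, methanol-independent expression is contributing, so use the earliest lift and try buffered minimal agar. If even glucose is dark, suspect albumin carried over from the master, and start from washed, log-phase glycerol cells.

If the colony blots stay stubborn, induce small liquid cultures at OD600 1 across the same methanol range for about 6 hours, then dot the supernatants onto one membrane. Run twofold dilutions of the strongest first, pick one that is just short of full purple, and use that dilution for every sample. This is also the surest route to tidy, even spots for a poster.

Bag each methanol concentration separately, and keep the zero plates away from anything being fed methanol. The vapor travels between plates and could also have flattened your low series.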